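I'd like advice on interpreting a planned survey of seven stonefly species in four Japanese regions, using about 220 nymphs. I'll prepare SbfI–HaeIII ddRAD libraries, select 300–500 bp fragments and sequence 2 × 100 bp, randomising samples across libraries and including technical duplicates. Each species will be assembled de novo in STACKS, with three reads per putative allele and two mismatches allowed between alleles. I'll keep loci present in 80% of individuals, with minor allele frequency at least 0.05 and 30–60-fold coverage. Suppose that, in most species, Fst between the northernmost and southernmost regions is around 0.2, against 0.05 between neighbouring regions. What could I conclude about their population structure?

Let's start with whether assembly could draw this pattern for us. Allowing two mismatches in about 100 bases could split divergent alleles, while similar paralogues could merge. Splitting loses heterozygotes and variable loci, and merging adds false heterozygotes that tend to lower Fst. But at 30–60-fold coverage, a real allele will rarely miss the three-read threshold, the depth ceiling removes many collapsed repeats, and the 80% rule removes many split loci. To create a fourfold contrast, errors would have to affect a large share of retained loci and track geography. With libraries randomised, that tracking would mostly require real sequence divergence. We might shift Fst by a few hundredths, roughly speaking, but we are unlikely to turn 0.05 into 0.2. Reassembling with three or four mismatches would show how much the values move.

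Next, do we have enough information? SbfI cuts rarely, so after size selection and filtering we may have only hundreds to a few thousand loci per species. We also average about eight nymphs per species per region. That is thin for individual allele frequencies, but a sample-size-corrected Fst averaged over hundreds of loci can readily separate these values. We would only hold back for species with just two or three nymphs in a region.

So we can conclude that most of these species are geographically structured, with modest differentiation between neighbouring regions and substantial differentiation between north and south. Three steps of about 0.05 accumulating to around 0.2 fits isolation by distance and limited, stepping-stone dispersal, as we might expect for weak-flying stream insects. Four regions cannot firmly separate that process from historical isolation or range expansion, so we should stop short of inferring present migration rates, but the north–south structure itself is a sound reading.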